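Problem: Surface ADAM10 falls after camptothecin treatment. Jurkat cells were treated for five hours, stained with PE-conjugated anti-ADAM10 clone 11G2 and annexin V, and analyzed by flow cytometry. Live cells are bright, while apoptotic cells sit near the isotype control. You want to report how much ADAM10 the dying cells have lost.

Do not report protein loss yet. Clone 11G2 can almost stop staining apoptotic T cells even while ADAM10-dependent shedding rises, probably because exposed phosphatidylserine draws its epitope against the membrane. Titration and isotype subtraction cannot correct this. Sort intact annexin V-positive and annexin V-negative cells, surface-biotinylate equal numbers on ice, quench, lyse, capture with streptavidin and immunoblot for mature ADAM10 under denaturing conditions. Include no-biotin and cytosolic-protein controls. A much smaller decrease on the blot supports masking, while a matching decrease supports real loss. Until then, report "11G2 epitope accessibility," with abundance undetermined.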